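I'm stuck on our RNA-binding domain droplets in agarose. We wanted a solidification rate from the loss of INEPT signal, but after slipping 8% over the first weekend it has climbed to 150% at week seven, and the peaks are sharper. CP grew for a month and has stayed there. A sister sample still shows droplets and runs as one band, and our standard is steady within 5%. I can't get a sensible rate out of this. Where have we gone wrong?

Your measurements are probably fine, and the trouble is the assumption that INEPT counts the protein still liquid. Its intensity also depends strongly on motion, because faster motion means less signal lost during the transfer delays. Sharper peaks suggest that what you're seeing has become more mobile, which can outweigh a fall in its amount. INEPT can therefore dip and then climb, even after CP plateaus, without any solid dissolving.

My best bet is that as some protein solidified, the remainder was left tumbling faster in a less crowded, less viscous phase. Not all condensates behave this way, so check it in yours. Flexible tails on a rigid core could contribute too. If the domain starts out folded, slow unfolding could also expose segments that INEPT previously missed. The other serious candidate is clipping inside the rotor. One band from the sister sample argues against that, but it is a different container, and small peptides run off ordinary gels. Your standard rules out enough instrument drift to matter.

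Start by overlaying the first and latest spectra and comparing integrals, leaving out the agarose region at roughly 60 to 105 ppm. If the areas are flat and only the heights rose, it is line narrowing. Then record a proton-carbon INEPT 2D, proton and carbon T2 measurements and, if you have gradients, a diffusion measurement. The same peaks with slow relaxation favour increased mobility, new random coil peaks from core residues suggest unfolding, and fast diffusion with new terminal peaks suggests fragments. To test whether motion explains the gain, compare with a matched fresh sample, dividing each area by exp(−tH/T2H − tC/T2C), where tH and tC are the total proton and carbon transfer delays. If it does, the rise should disappear. When you finish, check the rotor's own contents by mass spectrometry or a tricine gel. If they are clipped, repeat with an extra purification step, protease inhibitors and 0.02% azide.

For the rate, fit the CP integrals against time and report an apparent half-time for forming rigid material. Let the starting value float, since solid can form within hours. The plateau needn't mean that everything is solid, and I wouldn't fit the 8% dip, which may be real but is barely outside your standard's variation. Next time, add a fully relaxed direct excitation carbon spectrum at each point to track total protein, and use INEPT as a report on mobility.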